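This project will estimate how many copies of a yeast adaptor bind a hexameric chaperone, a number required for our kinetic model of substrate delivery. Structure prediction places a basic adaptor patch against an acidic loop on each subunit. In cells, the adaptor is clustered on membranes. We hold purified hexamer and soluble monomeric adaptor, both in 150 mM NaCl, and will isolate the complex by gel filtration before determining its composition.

A quick run at 50 mM NaCl could give the model a falsely low occupancy, because screened electrostatic contacts let go as the column separates the partners. Even 10 mM may strip off most adaptor.

We will therefore dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and keep that buffer for incubation and chromatography. Adaptor will be added at twofold excess over subunits, held on ice for five minutes, and injected only if nothing precipitates. Binding will be scored by co-elution on SDS-PAGE against single-protein controls. We accept that free adaptor may adsorb, and will never count missing adaptor as bound.

Copy numbers will come from native mass spectrometry, starting near 5 mM ammonium acetate, which also provides a resin-free check. Because low salt favors nonspecific association, we will also test a patch-neutralized adaptor.

Support for these starting concentrations is limited, so further runs will use 10, 20, 50 and 150 mM NaCl. The model will treat occupancy as a low-salt measurement whose cellular relevance remains untested.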